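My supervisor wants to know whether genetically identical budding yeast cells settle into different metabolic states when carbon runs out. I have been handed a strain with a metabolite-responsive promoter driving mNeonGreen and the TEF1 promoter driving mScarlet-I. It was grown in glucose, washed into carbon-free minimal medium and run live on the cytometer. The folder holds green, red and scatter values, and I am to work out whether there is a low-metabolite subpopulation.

Most people would start by dividing green by red and counting peaks. Here that could create the very subpopulation I am looking for. Without glucose, some cells acidify strongly while others stay closer to normal.

The proteins' commonly quoted pKa values look matched, but the yeast values are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Using fraction fluorescent ≈ 1 / (1 + 10^(pKa − pH)), I expect about 30% of green and 90% of red to remain at pH 5. The ratio would fall threefold with no change in promoter activity. That size is only illustrative, and quenching is an inference, so I need my own controls.

Dividing by a control median cannot repair a subset of cells. Swapping the colors would just make that subset falsely high. My plan is as follows.

1. I will rebuild the sensor with mScarlet-I as its output and no constitutive red. I will retest it with a known stimulus, since a new fluorophore can alter performance.
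2. I will remove doublets and budding cells, then divide each cell's red height by its forward-scatter height (FSC-H). Size approximates general expression, though incompletely.
3. I will starve constitutive controls for both proteins in parallel. Red should correlate with FSC-H, and red/FSC-H should have one peak. If constitutive green splits, a matching split in the old files is no evidence about the metabolite.
4. I will add pHluorin2 to the red sensor strain, leaving out mNeonGreen because their spectra overlap. Violet-excited divided by blue-excited green emission falls as cells acidify.
5. At about four and eight hours, I will fit a two-component Gaussian mixture to that pH signal and compare red/FSC-H between the groups.

Only a difference that survives this deserves a metabolite interpretation. Even then, I must allow for the acidic cells' poorer growth.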